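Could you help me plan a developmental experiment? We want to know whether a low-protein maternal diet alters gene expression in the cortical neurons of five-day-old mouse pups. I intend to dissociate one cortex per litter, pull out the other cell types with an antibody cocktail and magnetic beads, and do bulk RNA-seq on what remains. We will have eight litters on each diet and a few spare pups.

Use the spare pups first. In adult brain, this separation ranges from about 90% neurons to fractions rich in endothelium or oligodendrocytes, depending on the lab. Neonatal cortex needs checking too, because a dietary difference in leftover vascular cells would read as altered neuronal expression.

Keep an aliquot before the column and another afterwards. Measure Map2 by RT-qPCR together with Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap. Successful enrichment makes the last six fall sharply relative to Map2. Record the cell number and RNA mass from a single cortex.

Should Cldn5 and Pecam1 hold up, try adding 10 µL of CD31 MicroBeads at the anti-biotin step to half of a suspension. The gain is uncertain, so adopt them only if Ct(Cldn5) − Ct(Map2) rises with acceptable recovery. Should Olig2 hold up, put an anti-O4 depletion before the cocktail, which improves adult preparations, and repeat the panel. If everything falls, keep your present separation.

Finally, choose standard libraries if each cortex comfortably provides 100 ng of good RNA. Otherwise, prepare all sixteen with one low-input method.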